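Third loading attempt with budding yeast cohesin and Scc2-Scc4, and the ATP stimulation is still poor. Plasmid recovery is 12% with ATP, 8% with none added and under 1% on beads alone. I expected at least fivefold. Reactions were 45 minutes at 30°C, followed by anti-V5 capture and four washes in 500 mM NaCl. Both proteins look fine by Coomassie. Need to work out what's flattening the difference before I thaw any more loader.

I'd first suspect cohesin or loader holding DNA nontopologically through the washes. Your 12% with ATP is respectable, so the problem is the 8% without it, and the clean beads show that this depends on protein. Next most likely is ATP carried over from purification, so check whether either prep saw any.

If you have washed beads left, cut the plasmid with a single cutter alongside a mock digest, then wash in high salt. Entrapped DNA slides out when linearized, whereas stuck DNA stays. You can also test cohesin alone without ATP, comparing 500 and 750 mM NaCl washes, at no cost in loader.

Then spend one aliquot on three reactions: ATP, no addition, and apyrase pretreatment. Spin the proteins for 10 minutes at top speed in a cold microfuge first to remove aggregates. Split each reaction between your usual procedure and a stop and washes with 750 mM NaCl, 10 mM EDTA and 0.1% Triton X-100. If the harsher treatment widens the gap, keep it. If apyrase does, desalt the affected prep.

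If neither helps, halve the loader and sample at 10, 20 and 45 minutes, since the ATP reaction may plateau while background accumulates. Should the ATP-free signal survive apyrase but disappear on cutting, it is probably real basal entrapment, and fivefold may be optimistic for these conditions.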